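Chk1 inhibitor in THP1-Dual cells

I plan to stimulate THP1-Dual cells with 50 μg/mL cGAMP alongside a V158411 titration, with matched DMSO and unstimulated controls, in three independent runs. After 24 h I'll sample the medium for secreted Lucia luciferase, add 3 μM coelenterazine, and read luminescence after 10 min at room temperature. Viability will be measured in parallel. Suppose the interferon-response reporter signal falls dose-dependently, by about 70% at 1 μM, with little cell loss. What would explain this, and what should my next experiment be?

The medium I sample carries V158411 into the light reaction, so I first ask whether it could inhibit Lucia directly. Lucia oxidises coelenterazine without ATP, so it has no ATP site for a kinase inhibitor to occupy. The compound would need an unrelated, submicromolar affinity to remove 70% of the signal, especially after dilution into assay reagent. That is possible but unlikely. Absorbing the light is less plausible still, since even a strong chromophore at 1 μM removes only a few percent across a well.

Then I consider the substrate and the wait. Coelenterazine oxidises spontaneously in serum-containing medium, and the signal decays over ten minutes. But medium, DMSO and timing are matched, so these should not follow inhibitor dose. Background and substrate depletion in the brightest wells would tend to shrink the apparent inhibition.

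Could I simply have fewer productive cells? Chk1 inhibition causes replication stress and can slow growth without killing. However, THP-1 cells take roughly one and a half to two days to double, so even complete arrest would reduce the final count by only about 30 to 40%, and accumulated reporter by less. With little cell loss, that cannot explain 70%.

I therefore read this as real suppression of the cGAMP-driven response in the cells. Because cGAMP bypasses cGAS, the effect lies at its uptake, STING, TBK1–IRF3, interferon feedback or reporter production. It does not yet implicate Chk1, since another kinase such as TBK1 could be inhibited at 1 μM. My next experiment would measure phospho-TBK1 and phospho-IRF3 at about 1 to 4 hours, with IFNB1 and IFIT1 mRNA, comparing V158411 with an unrelated Chk1 inhibitor at matched suppression of Chk1 Ser296 autophosphorylation. A parallel interferon-β stimulation would separate an upstream block from a downstream one. I would also add V158411 to a few wells of finished, stimulated supernatant, expecting no change in light output.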